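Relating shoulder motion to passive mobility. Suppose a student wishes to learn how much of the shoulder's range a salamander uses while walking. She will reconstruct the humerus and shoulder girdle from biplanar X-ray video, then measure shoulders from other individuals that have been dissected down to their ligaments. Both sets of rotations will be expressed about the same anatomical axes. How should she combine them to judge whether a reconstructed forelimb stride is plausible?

It is tempting to regard the dissected range as an outer boundary, and living motion in many joints may indeed fit inside it. The fire salamander hip shows why this needs checking. In at least one individual, the backward swing of ordinary walking reads about 20° beyond the pooled limit of other animals' ligament-only hips. Strict use of the boundary would reject a stride the animal actually takes. The discrepancy may be anatomical or procedural, and it is not known to occur at the shoulder.

The student should begin by pooling several shoulders and screening them for leftover muscle and sparse sampling. Only then can their spread inform a tolerance, since one unusually restricted joint can account for most of the apparent variation.

Next she should compare the two endpoints of each rotation. Ranges of equal width can occupy different positions, so similar total excursions do not demonstrate agreement. She should also plot all three rotations together, because a combination can lie outside the range even when each angle separately lies inside.

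The most important step follows if she finds an excess of around 20°. She treats the stride as unconfirmed and checks alignment before applying more torque or enlarging the range. Working independently from the existing scans, a colleague repeats the registration of the shoulder girdle and any X-ray alignment, both for the disputed pose and for the nearest cadaver pose. Using the same axis definitions is no substitute, because the axes must still be placed on each specimen.

The difference between the two attempts estimates repeat error. An excess that disappears or falls within this error is evidence against neither the stride nor the limit. If it persists, a reasonable first thing to try is comparison with whole-stride forelimb poses from living animals.

She should therefore keep a stride whose only fault is a modest excess, and reject one whose bones interpenetrate, whose joint disarticulates, or whose poses lie far further from the screened pool.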